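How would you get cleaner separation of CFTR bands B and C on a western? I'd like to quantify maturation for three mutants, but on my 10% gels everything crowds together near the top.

Switch to a 6% Tris-glycine or 3 to 8% Tris-acetate gel, since 10% barely resolves band B (about 150 kDa) from C (170 to 190 kDa).

1. Warm samples in reducing buffer at 37 °C for 15 minutes, because boiling aggregates CFTR.
2. Load 20 to 30 µg, alongside wild-type and F508del controls.
3. Run at 100 to 120 V until the 75 kDa marker nears the bottom. Actin will run off, so use a total protein stain.
4. Wet transfer overnight at 30 V in the cold, with 10% methanol.
5. Quantify C/(B+C) from unsaturated images, including the whole diffuse C band.

If the assignment remains unclear, Endo H shifts B but leaves C in place.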